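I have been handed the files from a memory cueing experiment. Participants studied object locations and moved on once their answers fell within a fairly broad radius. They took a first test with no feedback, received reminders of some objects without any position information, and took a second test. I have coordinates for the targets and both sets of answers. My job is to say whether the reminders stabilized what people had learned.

A quick answer based on distance from the targets could wrongly dismiss the reminders. With that broad radius, people will have settled on their own approximate locations, and I expect a reminder brings back whatever they settled on. A perfectly preserved memory would still be penalized for its original offset.

Could I just control for first-test error? No, because an answer can travel around the target in an arc while its error stays constant. I need to measure how far each answer moved from the same person's earlier answer.

That makes the earlier answer my anchor, so it must be more than a guess. I will drop objects whose first error exceeds that participant's mean by over two standard deviations, then balance reminded and unreminded objects on first error.

Next I will calculate drift as sqrt((x2 − x1)² + (y2 − y1)²), where 1 and 2 mark the tests. For final error, I will replace the first-test coordinates with the target's. I am committing now to drift for stabilization, with error secondary.

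Before looking at condition labels, I need to see mean drift below mean error in most participants. If I don't, those initial offsets may be mostly response noise, and I will fall back on error. If I do, I will take unreminded minus reminded mean drift for each participant and test the differences against zero. A positive difference would mean that reminders held memories in place.

Wild answers could sway those means. I will therefore fit a mixture of a two-dimensional Gaussian on the anchor and a flat density of 1/screen area, combining participants if their trials are few. Answers more probably from the Gaussian count as remembered. I will compare that rate between conditions, then repeat with the target as center.

My write-up will show both scores, because holding still is different from being right. Persistent offsets are well supported, but better detection of cueing is less certain, so I won't claim it without testing the two effects against each other.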